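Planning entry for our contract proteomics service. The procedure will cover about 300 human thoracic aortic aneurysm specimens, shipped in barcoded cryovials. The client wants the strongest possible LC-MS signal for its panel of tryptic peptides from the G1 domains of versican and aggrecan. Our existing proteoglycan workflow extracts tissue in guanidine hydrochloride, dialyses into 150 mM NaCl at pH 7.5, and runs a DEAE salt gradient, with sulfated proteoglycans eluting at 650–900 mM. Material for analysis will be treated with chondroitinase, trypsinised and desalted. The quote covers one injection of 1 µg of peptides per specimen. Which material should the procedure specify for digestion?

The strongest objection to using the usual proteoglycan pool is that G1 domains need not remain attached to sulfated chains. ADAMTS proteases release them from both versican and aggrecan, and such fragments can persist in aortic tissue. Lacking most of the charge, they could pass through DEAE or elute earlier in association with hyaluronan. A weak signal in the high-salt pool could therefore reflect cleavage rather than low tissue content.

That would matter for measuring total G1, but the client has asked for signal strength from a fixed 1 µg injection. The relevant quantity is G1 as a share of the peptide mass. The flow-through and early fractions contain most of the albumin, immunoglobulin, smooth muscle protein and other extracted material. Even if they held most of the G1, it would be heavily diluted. But how much G1 would actually reach the high-salt pool? Dilution in the early fractions does not make the late ones rich in it. If years of cleavage have left mostly free G1 in the diseased wall, the column will reject most of the target while concentrating biglycan, decorin and chain-bearing fragments that lack G1. Those would then fill the microgram. The unfractionated extract carries more background but keeps every extractable form, so cleavage bears on signal strength as well as on total content.

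Either effect could win on paper, and the direction had to be measured experimentally. With aneurysmal aorta, versican and aggrecan G1 signals tend to fall in the high-salt pool, even as small proteoglycans rise. The evidence is thin and gives no dependable fold loss for an individual peptide.

Specify the dialysed extract before DEAE, followed by chondroitinase, trypsin and desalting, because the usual pool risks depleting the client's targets. As one check before the full series, compare 1 µg of extract and pool digests from a few matched specimens.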